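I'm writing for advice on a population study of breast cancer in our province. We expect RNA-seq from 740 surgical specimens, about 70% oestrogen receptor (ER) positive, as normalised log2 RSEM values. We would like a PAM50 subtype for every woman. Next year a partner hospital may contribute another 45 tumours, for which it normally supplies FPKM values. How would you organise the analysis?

Subtype labels are produced by comparing centred expression with five centroids, and the centring values usually come from a random handful of the cohort. Tumours almost equidistant from two centroids change sides when that selection changes. Even with hundreds selected at a fixed ER ratio, roughly one RNA-seq call in twenty differs between draws.

Begin conventionally: sample 90 ER-positive and 60 ER-negative specimens, subtract their gene medians throughout, and take each specimen's best Spearman match. Treat that as scaffolding. Next, group all 740 original log2 profiles by those labels and compute a mean profile per subtype. Average these profiles so that each subtype counts equally, leaving out Normal-like if it is sparse. Subtract this from the original values and match to the centroids again. Expect run-to-run disagreement to fall to about 1–2%.

Publish the second labels with near-ties noted, and keep the reference. Exchanging references between RSEM and FPKM data lowers agreement, so ask your partner for raw reads, process them exactly like yours, and then apply the saved reference.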